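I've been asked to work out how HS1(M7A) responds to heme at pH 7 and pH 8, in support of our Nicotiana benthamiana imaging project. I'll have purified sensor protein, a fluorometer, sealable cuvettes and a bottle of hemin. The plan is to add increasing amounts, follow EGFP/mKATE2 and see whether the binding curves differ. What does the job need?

Hemin with this sensor gives me a moment's pause. Bathing N. benthamiana discs in 0.5 mM hemin without surfactant yields no detectable response. That varies among labs, so with leaves I'd check my own tissue and use 5-aminolevulinic acid and gabaculine, which do shift heme there.

But my protein is purified. There is no barrier to cross and no cell to remove what I add, and I set the redox conditions myself. Hemin is the right titrant.

I'll begin by dissolving it freshly in DMSO, shielding it from light and measuring the stock concentration with the pyridine hemochrome assay. An error in that number would carry through both curves.

Next I'll dilute the sensor to the same low concentration in two degassed buffers, matched for salt and temperature. Redox control matters most, because a difference in oxidation state could pass for a pH effect. I want ferrous heme, so I'll exclude oxygen, use the same fresh reductant in both and confirm reduction from the heme spectrum.

Then I'll read each sample without heme, exciting EGFP near 488 nm and mKATE2 near 588 nm. I'll add hemin in small steps, letting the signal settle each time, until the ratio stops falling. A parallel sensor cuvette will get solvent alone, and protein-free blanks will give me the background. Heme shouldn't quench mKATE2, so a fall in that channel beyond dilution will prompt me to look for light absorption or protein loss.

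After subtracting blanks, I'll calculate the bound fraction as (R0 − R)/(R0 − Rsat), where R is the measured ratio, R0 is the starting ratio and Rsat is the plateau. I'll fit that against concentration with a binding model that allows for heme taken up by the sensor.

I'll run three independent hemin titrations at each pH and compare the fitted dissociation constants.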